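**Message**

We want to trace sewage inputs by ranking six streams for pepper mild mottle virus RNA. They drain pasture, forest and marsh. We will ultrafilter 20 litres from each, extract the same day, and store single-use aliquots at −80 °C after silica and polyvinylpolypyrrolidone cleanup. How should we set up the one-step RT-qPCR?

**Reply**

Most people would worry about RNA decay, but prompt extraction and frozen single-use aliquots take care of that.

I would look instead at comparing concentrates with different backgrounds. Material gathered alongside a target can silence it, and unequal amounts silence it unequally. Ocean chemists see this when pooled extracts let negatively charged surfactants conceal positively charged ones from a dye test.

Your concealing material is humic matter, which can get past both columns. A polluted marsh stream could read low and drop to the bottom of your ranking.

Don't rely on bovine serum albumin alone, which may recover barely a cycle. Include T4 gene 32 protein at 25 ng/µL with non-acetylated albumin at 400 ng/µL in all reactions. Gains of 5–8 cycles are possible, but rest on little evidence, and other labs' results vary. Compare the mix with and without it, using triplicate target spikes in each extract and in water, and correcting for native virus. Dilute or repurify anything delayed beyond two cycles before you rank the streams.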